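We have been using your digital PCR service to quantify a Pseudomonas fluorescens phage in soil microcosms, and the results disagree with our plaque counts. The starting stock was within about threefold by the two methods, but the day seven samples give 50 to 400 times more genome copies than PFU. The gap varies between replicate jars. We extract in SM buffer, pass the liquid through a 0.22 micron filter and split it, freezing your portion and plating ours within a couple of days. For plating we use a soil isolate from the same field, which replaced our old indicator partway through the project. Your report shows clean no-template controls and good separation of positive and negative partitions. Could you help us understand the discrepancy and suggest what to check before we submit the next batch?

Our first suspect is the change of indicator. Digital PCR counts target DNA whether or not it is infectious, while plaque counts depend on the host, and a field isolate can easily plate a phage a hundred times less efficiently. This fits especially well if the starting stock was titred on the old strain. Plate that stock and a few fresh extracts on both strains side by side. If the old indicator closes the gap, return to it. Be cautious about correcting earlier counts with one factor, since passage through soil bacteria can change plating efficiency.

The next possibility is DNA from inactivated particles or lysed cells, which passes through the filter and could well vary between jars. Treat half of a fresh filtrate with DNase I, typically for 30 to 60 minutes at 37°C in its supplied buffer, then stop it with EDTA before extraction. A large fall in copies indicates unprotected DNA, and you should then make the treatment routine. Do this before freezing, which can rupture particles, and include a free DNA control to show that the enzyme works in soil extract. Noninfectious particles with intact capsids will still be counted.

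Third, infectivity may be falling while your portion waits to be plated. Titre one extract immediately and again after two days in your usual storage, and switch to same-day plating if it drops. Filter losses are a weaker explanation because you split the sample afterwards.

The clean controls and good separation argue against a fault in the run, but do not exclude a related sequence in your soil. With the next batch, please include an extract of uninoculated soil, the starting stock and soil extracted straight after spiking, along with paired DNase-treated and untreated samples from a few jars. If the gap survives all these checks and appears only after incubation, it probably reflects real inactivation in soil, and both measurements are worth reporting.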